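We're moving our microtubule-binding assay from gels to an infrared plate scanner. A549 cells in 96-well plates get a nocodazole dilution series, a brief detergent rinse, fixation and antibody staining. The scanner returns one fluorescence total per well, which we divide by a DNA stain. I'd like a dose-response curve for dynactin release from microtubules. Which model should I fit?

Hold off on fitting until you know where the fluorescence sits. A whole-well total pools nuclei and cytoskeleton just as a gel lane does. Nocodazole removes tubulin from extracted cells, yet dynactin, dynein, BICD2 and LIS1 can increase, apparently by docking on the nuclear envelope. At each dose you measure:

Signal change = gain on other retained structures − loss from microtubules.

Your curve could therefore stay flat or climb despite real release. Dividing by DNA corrects for cell number, and subtracting a fixed blank cannot remove a background that varies with dose.

Add wells stained for tubulin and MAP4 to establish microtubule loss. Next, take vehicle and treated wells, both rinsed and unrinsed, to a confocal microscope. Outline nuclei using DNA, and measure dynactin separately in a thin nuclear ring and along cytoplasmic microtubules. If the ring brightens, label the scanner curve "total retained dynactin" and assess release from the images.

Do run that check, because the extraction evidence covers one human line and dynactin's relocation is partly inferred from dynein's.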